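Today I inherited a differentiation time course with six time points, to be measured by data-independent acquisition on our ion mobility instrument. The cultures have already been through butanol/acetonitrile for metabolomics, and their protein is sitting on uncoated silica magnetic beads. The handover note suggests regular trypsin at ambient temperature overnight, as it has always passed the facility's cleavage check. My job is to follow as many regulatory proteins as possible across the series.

No acquisition scheme can detect protein that stays on the beads, and the cleavage check is blind to it too. That overnight digest could pass handsomely while forfeiting about a fifth of my identifications.

I will use heat-stable rapid trypsin in rapid digestion buffer instead, one part enzyme to ten parts protein, shaken at 60 °C for 40 minutes. Since the advantage has not been widely verified, I will first try both recipes in quadruplicate on equal amounts of spare material. Protein and peptide numbers, coverage and precision will settle my choice.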